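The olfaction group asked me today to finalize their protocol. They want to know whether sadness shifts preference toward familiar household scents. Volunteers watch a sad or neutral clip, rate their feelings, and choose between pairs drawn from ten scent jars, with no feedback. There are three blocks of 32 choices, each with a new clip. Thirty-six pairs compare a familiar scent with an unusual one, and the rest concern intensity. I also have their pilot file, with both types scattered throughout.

The decision that matters most is where those 36 pairs go. Twelve per block looks tidy, but a new clip can bring back the reported sadness without bringing back its effect on preference. I want them as early as possible.

I need four intensity pairs as fillers in block one, leaving room for 28 critical pairs. The other eight would open block two. I'll warn the group that the late intensity trials may understate any mood effect.

Next I'll price the alternatives. The surviving fraction of the effect is R = Σ w_b × λ^(b−1), where w_b is block b's share of critical pairs and λ is retention per block. Recruitment scales roughly as 1/R². Assuming λ = 0.45, equal thirds give R = 0.55 and about triple the sample, whereas my schedule gives 0.88 and about 30% extra. At a gentler 0.7, equal thirds still nearly double it.

Are the last eight worth including? They reduce noise but dilute the signal. From the pilot I'll estimate the mean choice proportion p and the within-group variance of true proportions τ². Then I'll calculate R/√(τ² + p(1−p)/n) for n = 28 and n = 36 and take the higher.

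Either way, I'll preregister the block-one group contrast as primary. If the eight stay, I'll counterbalance pairs across blocks and fit a mixed-effects logistic regression with group, block and their interaction, coding block one as zero so that the group term is the initial effect. Any computational model gets its mood term multiplied by λ^(b−1) and is compared against λ = 1.

Finally, I'll plot the choice difference by block and by position within blocks, starting with the pilot. Good ratings won't answer this question. The evidence for fading is slim, its cause is unknown, and scents may behave differently. If the pilot convincingly shows a steady effect, I can spread the pairs out after all.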